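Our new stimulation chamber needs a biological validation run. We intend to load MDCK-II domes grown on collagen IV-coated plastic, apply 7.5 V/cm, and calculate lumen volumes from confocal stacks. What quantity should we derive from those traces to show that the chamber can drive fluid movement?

First stall monolayer migration with 25 µM LY294002, and select nearly stationary regions without consulting volume. Stimulated domes inflate there, whereas untreated ones deflate as the sheet migrates.

Volume balance gives

dV/dt = inward transport − outward transport − net leakage,

so a negative slope cannot identify outward transport. The inhibitor might change any term, so the reference must contain it too. For each dome, calculate r = (final volume − baseline volume)/baseline volume. Then, over matched intervals,

R = mean r(field plus drug) − mean r(drug only).

Use R as your readout, reporting it as a volume response under PI3K inhibition.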